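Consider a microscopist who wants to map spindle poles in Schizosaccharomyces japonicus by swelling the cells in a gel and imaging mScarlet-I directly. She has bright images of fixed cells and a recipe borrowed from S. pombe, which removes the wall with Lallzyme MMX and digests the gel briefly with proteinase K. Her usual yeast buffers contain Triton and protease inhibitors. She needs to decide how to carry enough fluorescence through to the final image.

A cell swells evenly only after enough of its protein framework has been cut. Two reagents appear to share this work, because Lallzyme carries a weak protease alongside its wall-degrading enzymes. Inhibitors look like sensible protection for the tag, but with minimal proteinase K they can leave S. pombe misshapen, unexpanded or at about half the intended size.

Begin, therefore, with a wall digestion free of inhibitors. Preserve brightness by withholding detergent before and during this step, since permeabilization may expose the tag to the protease. Add 0.05% fresh glutathione to the gel mixture to scavenge radicals. Higher concentrations soften the gel. Then apply proteinase K for 30 minutes at 37°C, using 3 U/ml as measured by tyrosine release from casein, and expand in water.

The inhibitor effect is a qualitative observation from one laboratory, and its mechanism is inferred. In another species, these amounts are only a starting point. Titrate to the lowest proteinase K dose that enlarges both cell width and nuclear diameter about fivefold, and repeat the titration whenever wall digestion changes.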